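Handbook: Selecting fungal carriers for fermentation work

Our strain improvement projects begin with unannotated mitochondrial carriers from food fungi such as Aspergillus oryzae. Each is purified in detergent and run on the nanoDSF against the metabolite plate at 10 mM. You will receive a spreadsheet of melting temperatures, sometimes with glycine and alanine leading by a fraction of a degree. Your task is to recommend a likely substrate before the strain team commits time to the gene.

1. Subtract the no-compound Tm from each treated Tm, and estimate error across separate purifications. This establishes only which shifts are real.
2. **Before recommending anything, obtain carriers with unrelated substrates**, such as those for oxoglutarate, phosphate and ADP/ATP. Just 10 mM glycine or alanine can add around 0.5–1°C nonspecifically, so two similar hits on an otherwise blank plate do not show recognition.
3. Run every hit on the target and these references at 10 and 50 mM. Include the references at both doses, because nonspecific effects can grow too. Match buffer, lipid and detergent where possible, since the background is known from few carriers and may vary with conditions.
4. Compare shifts from each protein's own baseline. Favor hits that leave the references within error, and retain those that move the target much further. Comparable responses probably reflect general stabilization.
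5. Test survivors in liposomes, because binding does not prove transport. If reconstitution fails, seek genetic or metabolomic support.
6. If nothing survives, record "no convincing candidate" and expand the plate, which may lack the substrate. Do the same if small glycine or alanine shifts are your only hits and references are unavailable.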